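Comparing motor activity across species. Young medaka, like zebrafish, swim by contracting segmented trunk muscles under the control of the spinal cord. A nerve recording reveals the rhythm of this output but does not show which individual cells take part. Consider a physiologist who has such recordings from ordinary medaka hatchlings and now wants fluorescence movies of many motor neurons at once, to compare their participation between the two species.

Opening the trunk seems the surest way to deliver an indicator, but it risks labeling interneurons and cutting motor axons. In larval zebrafish, those axons are thought to take up dye from muscle, so removing the skin provides enough access. Most nearby motor neurons load, while sensory neurons take up little.

Prepare 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO (1:4), then dilute fiftyfold in Ringer's solution. Anesthetize the animal and peel both sides of the midbody, preserving the muscle. Incubate in the dark for a full hour, since shorter exposures may leave cell bodies dim. Wash, paralyze, remove the anesthetic and image at about 20 Hz alongside the nerve recording.

Support for this selectivity is slender even in zebrafish, where it rests on a proxy dye, so medaka require their own validation. Load Rhod-2 AM identically into animals with GFP-labeled motor neurons, then count both green cells containing dye and dyed cells lacking GFP. Without an independent marker, ventral position and swim-locked activity only suggest identity.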